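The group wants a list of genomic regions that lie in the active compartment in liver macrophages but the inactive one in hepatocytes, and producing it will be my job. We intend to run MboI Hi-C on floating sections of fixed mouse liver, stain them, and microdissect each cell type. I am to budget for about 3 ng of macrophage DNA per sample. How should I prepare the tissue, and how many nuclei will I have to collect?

Most people would start with 50 µm sections to keep nuclei whole, then collect 500 of them at about 6 pg each. The DNA arithmetic would be right, but the chromatin would be badly digested, because MboI works poorly in these sections beyond about 10 µm. My compartment calls would then rest on libraries short of real contacts. Testing with micrococcal nuclease would hide the problem, as it digests 50 µm liver well.

So the list of regions has to start with 8–10 µm sections, taken from blocks fixed at 17°C in 1% paraformaldehyde for 4 h. I will keep the complete hour of 1.2% SDS at 65°C and inspect de-crosslinked DNA from the MboI digest against an uncut sample. Staining and dissection will follow ligation.

Cutting thin changes my count, because many nuclear profiles will be only part of a nucleus. I need slightly more than two macrophage profiles per cell's worth of DNA. Since 3 ng represents 500 cells, I will book enough microscope time to collect a little over 1,000 profiles per sample from thin sections.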